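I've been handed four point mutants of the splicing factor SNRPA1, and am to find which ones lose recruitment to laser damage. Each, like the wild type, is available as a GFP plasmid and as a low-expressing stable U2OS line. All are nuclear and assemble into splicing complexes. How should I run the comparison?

These proteins have two possible destinations, and I'll be measuring only one. When a fixed amount is split, a small share may just mean that the other share is large. Estimates of immune cells from tumour RNA follow similar bookkeeping, though by a different mechanism: signal assigned to one of two similar cell types makes the other seem scarce.

Here splicing probably takes the large share. Even the wild type will barely form a stripe in its stable line, so a defective mutant would look no different and I'd miss it.

I need enough free protein for recruitment to show. I'll express each construct transiently at two to four times the stable level, and compare nuclei matched for brightness before damage, imaging immediately afterwards. As a second route, I'll give the stable lines an hour of vehicle, 50 μM DRB to inhibit transcription, or 100 nM spliceostatin A to inhibit splicing. I'll call a mutant defective only under conditions where the wild type gives a clear stripe.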